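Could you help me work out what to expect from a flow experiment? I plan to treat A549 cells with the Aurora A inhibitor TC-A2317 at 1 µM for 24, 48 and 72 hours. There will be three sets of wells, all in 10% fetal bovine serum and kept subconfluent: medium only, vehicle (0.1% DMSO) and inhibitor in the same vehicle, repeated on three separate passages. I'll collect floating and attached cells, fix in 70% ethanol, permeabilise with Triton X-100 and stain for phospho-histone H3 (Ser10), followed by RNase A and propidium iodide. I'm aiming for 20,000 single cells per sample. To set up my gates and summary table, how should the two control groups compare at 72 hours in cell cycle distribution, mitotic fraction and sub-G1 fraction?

Propidium iodide reports DNA content, separating G1, S and G2/M and revealing fragmented cells below G1. Phospho-H3 then distinguishes mitotic cells from G2 cells at 4N. DMSO can slow cycling or kill cells, but generally at around 1% and above. A549 cells tolerate 0.1% well for three days, and your inhibitor wells share the same vehicle, so it won't confound that comparison.

The two controls should therefore look essentially the same at 72 hours, within passage-to-passage variation. As rough guides for subconfluent cultures, expect 55 to 70% in G1, 15 to 30% in S, 10 to 20% in G2/M, 1 to 3% mitotic and under about 5% sub-G1. Your 20,000 singlets should yield around 200 to 600 mitotic events.

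Set singlet, DNA and phospho-H3 gates on the controls and apply them throughout each run, leaving room for 8N cells in treated samples. Tabulate each group's mean and standard deviation across the three passages, and use the time-matched vehicle as the reference for the inhibitor.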